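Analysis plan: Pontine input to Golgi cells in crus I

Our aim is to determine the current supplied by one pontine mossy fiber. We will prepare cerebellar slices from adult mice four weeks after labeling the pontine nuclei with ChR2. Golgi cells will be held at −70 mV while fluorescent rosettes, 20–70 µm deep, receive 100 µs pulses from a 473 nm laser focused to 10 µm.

Find each rosette's response plateau, and measure unitary amplitude only there. The familiar 50% failure setting may give an answer two to three times too small, because a weakly lit terminal can release about one vesicle, late and with variable timing.

To locate the plateau, step energy (power × duration) upward from subthreshold, with 80–100 sweeps per step. Detect events for at least 10 ms after the pulse, and graph success amplitude, failures, latency and latency SD individually. Take the lowest energy at which the first two stop changing and timing is precise. A latency of 1–2 ms and an SD of 0.1–0.2 ms are rough guides, and occasional failures are acceptable.

Let the narrow beam provide single-fiber selectivity. At the chosen energy, shift it in 2 µm increments and verify that the current is lost within about 10 µm. Flag any second amplitude jump above the plateau, and confirm TTX sensitivity.

Laboratories disagree about the near-threshold shortfall, so test for it by comparing threshold and plateau successes with miniature and electrically evoked currents.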